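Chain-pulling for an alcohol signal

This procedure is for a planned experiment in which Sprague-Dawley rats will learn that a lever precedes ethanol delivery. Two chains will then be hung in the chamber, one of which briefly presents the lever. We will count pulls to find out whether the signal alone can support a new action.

1. Start with four daily ethanol-free tests. In male Long-Evans rats nose-poking for such a cue, the first can miss a preference that surfaces only in some later sessions, even with brief habituation.
2. Identify sign-trackers (rats that engage the lever in training), because that preference is confined to them.
3. Plot daily active minus inactive pulls against unpaired controls, with confidence intervals. Laboratories' results differ, food cues commonly need just one session, and the timing is unproven for chains and this strain.
4. Judge the cue after day four.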